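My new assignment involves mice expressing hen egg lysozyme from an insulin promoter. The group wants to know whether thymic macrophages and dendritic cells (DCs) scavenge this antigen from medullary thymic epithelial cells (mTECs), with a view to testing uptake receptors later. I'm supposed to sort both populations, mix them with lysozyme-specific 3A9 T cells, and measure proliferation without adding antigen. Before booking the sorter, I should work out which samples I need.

An insulin promoter doesn't guarantee that thymic transcripts stay within mature mTECs. They do in the ovalbumin line RIP-OVAhi, but in RIP-mOVA, plain RT-qPCR finds them in several medullary antigen-presenting subsets. DCs from both lines stimulate T cells, so proliferation would give me no warning. I can't infer that a lysozyme transgene shares the broad pattern, but I can look, and I should before anyone hunts for uptake receptors.

So I need three populations from the sort: macrophages, DCs and mature, MHC-II-high mTECs. Part of each goes into lysis buffer for RNA.

Next comes plain RT-qPCR for the hen lysozyme transcript. I'll want tubes without reverse transcriptase, in case of transgene DNA, and matching cells from nontransgenic mice. I'll measure a keratin transcript as well, since epithelial carryover could make either scavenger population look positive.

The simple outcome would be blank controls, positive mTECs and nothing elsewhere. Then I can go to the cocultures without worrying about strands. Any presentation by the transcript-negative cells would mean that they took up lysozyme, though I still wouldn't have shown who supplied it.

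The harder outcome would be macrophage or DC signal beyond what the keratin level explains. Perhaps it would be antisense RNA, which is a possible but unproven explanation in RIP-mOVA. Antisense wouldn't encode the antigen, and my first assay can't tell the strands apart. I'd try strand-specific RT-qPCR for each, with a no-primer reverse transcription control, then in situ hybridization for sense RNA with macrophage, DC and epithelial markers. A few labeled medullary cells wouldn't by themselves clear the myeloid cells, and I shouldn't promise the group that these tests will be decisive.

I'll book the first sort for RNA. Any population that carries transcript stays out of the scavenging claim until I exclude sense expression or we move to a line that passes this screen.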